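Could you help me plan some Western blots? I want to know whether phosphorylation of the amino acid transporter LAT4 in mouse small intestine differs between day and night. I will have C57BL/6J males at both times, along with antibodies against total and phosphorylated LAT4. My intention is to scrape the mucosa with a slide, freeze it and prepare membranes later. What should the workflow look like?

Change the collection step. LAT4 in scraped mucosa can be too degraded to blot, whereas washed villi released with cold EDTA give quantifiable bands in practice. Scraping itself may not be the cause, but villi are your best bet and justify the extra time and tissue.

Open the intestine and gently clear its contents and mucus. Then work at 0–4°C in calcium- and magnesium-free PBS, adding protease and phosphatase inhibitors at collection and lysis. Wash 1–2 cm pieces three times in 20 mL, shaking hard for 10 seconds each time. Rotate them slowly for 30 minutes in PBS with 2 mM EDTA, and discard that liquid. Release villi into 20 mL of fresh PBS with five gentle inversions, then repeat with 15 vigorous ones. Pellet and rinse the fractions containing villi, sonicate them and prepare your membranes.

Report (phosphorylated LAT4/actin)/(total LAT4/actin), and confirm antibody specificity on knockout tissue. Schedule both collections so that you can isolate villi straight from fresh intestine.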